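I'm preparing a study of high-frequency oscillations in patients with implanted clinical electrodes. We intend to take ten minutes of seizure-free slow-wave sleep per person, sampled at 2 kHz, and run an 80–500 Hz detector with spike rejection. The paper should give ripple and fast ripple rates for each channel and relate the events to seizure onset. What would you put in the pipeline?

Put a frequency measurement between detection and naming. With this type of recording, expect some 20% of events overall to be strongest below 80 Hz, even behind a steep filter. Naming them from the detector's band would conceal that.

For every detection, apply the Stockwell transform to a one-second unfiltered window. At the time the filtered Hilbert envelope crests, find the frequency of greatest power from 60 to 500 Hz. Using raw data and that lower limit matters most. If your mains supply is 60 Hz, deal with the hum beforehand.

Review about 50 events from each person, and retain the conventional names wherever hardly any fall under 80 Hz. Elsewhere, my first move would be a separate gamma count. Admit an event to it when the raw trace shows several even cycles, each over 12.5 ms, its low peak persists after correction against neighboring baseline, and there is no separate peak above 80 Hz.

Splitting has no established advantage for finding seizure onset, so use the pooled events for that part of the paper.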